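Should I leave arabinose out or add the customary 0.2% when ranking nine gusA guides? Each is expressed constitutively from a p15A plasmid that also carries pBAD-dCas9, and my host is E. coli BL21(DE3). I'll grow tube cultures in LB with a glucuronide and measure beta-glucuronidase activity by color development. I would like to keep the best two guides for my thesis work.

Leave it out. With your construct, the best guides cut GusA activity about 100-fold uninduced, probably because pBAD leaks enough dCas9. Adding 0.2% arabinose makes activity low even in cells that have no guide, despite the glucuronide, so a poor guide can pass for a good one. Giving the control the same arabinose exposes this, but you still lose the range you need to pick two winners.

Try three of your guides and a no-guide strain first. Dilute overnights 1:50 into selective LB containing 1 mM p-nitrophenyl glucuronide (pNPG) and no added sugar. For this pilot only, set up matching tubes with 0.2% arabinose. Add a no-guide tube with neither pNPG nor arabinose as your baseline. After 3 hours at 37°C, wash, permeabilize and assay the cells.

In the tubes without arabinose, expect pNPG to lift the no-guide strain roughly 100-fold above baseline. If a good guide brings that most of the way back down, rank all nine without arabinose and keep the two with the lowest activity per unit of cell density.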